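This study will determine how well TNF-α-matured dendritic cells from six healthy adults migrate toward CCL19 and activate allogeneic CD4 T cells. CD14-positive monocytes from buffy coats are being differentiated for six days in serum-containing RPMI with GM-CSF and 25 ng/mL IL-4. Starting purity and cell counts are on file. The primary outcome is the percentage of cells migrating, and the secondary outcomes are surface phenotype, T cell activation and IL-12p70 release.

Preparation. The decisive requirement is that IL-4 be removed before TNF-α is given. Its continued presence can cut CCR7 to between a half and a third and weakens both migration and T cell stimulation. Because inhibition occurs at 1 ng/mL, neither spiking the wells nor partly exchanging their medium is acceptable.

1. On day six, we will recover attached and floating cells, centrifuge them and discard the old medium.
2. Cells will receive three large-volume washes in RPMI lacking cytokines.
3. They will be replated in IL-4-free RPMI supplemented with 10% serum, 20 ng/mL TNF-α and 1000 U/mL GM-CSF, and harvested at 48 hours.

Controls. Each donor will also supply immature cells and cells matured with IL-4 retained, since the size of the effect differs between people.

Phenotype. We will record viability and verify identity with CD1a and DC-SIGN. CD83 will be read together with CCR7 and CD25, because IL-4 promotes CD83-positive cells that lack the other two.

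Migration. Cells in RPMI with 1% human albumin will have five hours to cross 8 µm pores toward 500 ng/mL CCL19. Specific migration equals 100 × (cells migrating to CCL19 − cells migrating to medium) / cells loaded. Every arm needs its own medium wells, as IL-4 can increase background movement.

Stimulation. Allogeneic CD4 T cell activation, IFN-γ and IL-2 will be measured at matched cell ratios. IL-12p70 will be assayed after a further 24 hours with soluble CD40L, since TNF-α alone seldom yields detectable amounts.

Interpretation. The washed arm provides the primary estimate, and contrasts will be paired within donor. The rationale comes from a single laboratory's serum-containing cultures, so the retained-IL-4 arm serves as our own check. Conclusions will not extend to other stimuli, PGE₂ cocktails or behavior in vivo.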